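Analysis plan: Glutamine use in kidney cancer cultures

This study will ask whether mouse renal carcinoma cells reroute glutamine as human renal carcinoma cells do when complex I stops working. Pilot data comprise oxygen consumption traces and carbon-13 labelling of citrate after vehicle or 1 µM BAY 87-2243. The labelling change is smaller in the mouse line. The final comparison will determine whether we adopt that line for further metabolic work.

Labelling will be compared only at verified full blockade, since underdosing could mimic a metabolic difference. BAY 87-2243 requirements can differ about twentyfold between models, against roughly twofold for EVP 4593. Those estimates are thinly supported, so we will titrate both lines, taking BAY 87-2243 to at least 20 µM.

Each line will receive the lowest concentration at which its treated-to-vehicle ratio of FCCP-uncoupled respiration approaches zero after rotenone/antimycin subtraction. Regardless of magnitude, that concentration will qualify only if isogenic complex I knockouts, given pyruvate and uridine, grow as well as with vehicle over 72 hours.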